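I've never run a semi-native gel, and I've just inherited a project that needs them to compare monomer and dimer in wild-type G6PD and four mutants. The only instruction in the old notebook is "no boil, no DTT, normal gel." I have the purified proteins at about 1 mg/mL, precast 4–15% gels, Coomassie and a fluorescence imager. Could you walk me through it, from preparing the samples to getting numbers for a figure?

The note most likely means ordinary SDS running buffer with unheated, unreduced samples. Active G6PD runs mostly as monomer this way, while severe mutants can persist as a slower, distorted dimer. This varies between labs, so try wild type first and check mutants against activity and size exclusion.

- Dilute to 0.3 mg/mL in 62.5 mM Tris pH 6.8, 10% glycerol and bromophenol blue, without SDS. Leave all samples ten minutes at room temperature.
- Load 10 µL alongside a ladder and a boiled, reduced monomer control, spaced apart because DTT diffuses.
- Run cold at 100 V, then stain and destain. Expect monomer near 59 kDa and up to three dimer bands around 120.
- Image without saturation, using the 700 nm channel if available.
- Subtract background in Fiji and divide each band by the sum of monomer and all dimer bands. Extra top dimer suggests a defect.

Run all five proteins three times, plotting individual points with mean and SD. If no protein shows dimer, switch to blue native PAGE.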